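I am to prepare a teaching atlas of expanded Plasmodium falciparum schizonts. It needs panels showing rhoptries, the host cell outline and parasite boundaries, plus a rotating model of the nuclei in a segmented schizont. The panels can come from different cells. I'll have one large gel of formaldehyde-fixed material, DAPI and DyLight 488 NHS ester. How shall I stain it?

I'm asking one general stain to show both compact bodies and thin borders. Since the medium carrying a stain can shift its emphasis, a single recipe may not serve both purposes.

With this dye, unexplained though it is, plain PBS brings out protein-dense structures, and 3% BSA brings out red cell, parasite and nuclear membranes. If I put the whole gel in plain PBS, I'd get good rhoptries and lose the outlines for everything else.

I'll cut the gel first. Both pieces will get DAPI and 10 µg/mL dye for 2.5 hours in the dark, one in plain PBS for the rhoptry panel and the other in 3% BSA/PBS for boundaries. Each caption will state the diluent. For the rotating model, I'll use the BSA piece, subtracting its NHS channel from DAPI to part neighbouring nuclei before building surfaces.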